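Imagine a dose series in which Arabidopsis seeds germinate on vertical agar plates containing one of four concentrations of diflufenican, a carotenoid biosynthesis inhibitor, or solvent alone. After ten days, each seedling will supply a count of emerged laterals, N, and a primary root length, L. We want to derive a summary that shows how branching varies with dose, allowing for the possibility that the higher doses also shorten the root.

The usual summary is density, D = N/L, whose weakness is that it merges everything along the root into one ratio. To see when that matters, divide the root into parts grown before and during exposure:

D = (N_before + N_during)/(L_before + L_during).

In young Arabidopsis transferred to fluridone, the count on the earlier part can rise while the count on the later part falls. Their sum can conceal both changes, which is why transferred roots are marked at the tip and scored by zone.

Here exposure starts at germination. Both "before" terms are zero, leaving

D = N_during/L_during = N/L.

Whole-root values therefore describe treated growth alone. Relative to control values N₀, L₀ and D₀,

D/D₀ = (N/N₀) × (L₀/L).

The first factor is the change in lateral number, and the second is the contribution of length. Halving the length at a constant count, for instance, doubles density without adding a lateral.

Use whole-root measurements for this series, calculate D for each seedling, and plot N, L and D against dose.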